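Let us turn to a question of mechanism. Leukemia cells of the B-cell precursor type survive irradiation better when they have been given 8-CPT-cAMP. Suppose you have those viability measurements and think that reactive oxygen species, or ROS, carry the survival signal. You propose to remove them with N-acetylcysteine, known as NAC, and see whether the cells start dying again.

What catches a specialist's eye is that NAC and 8-CPT-cAMP will share a dish. These cells tolerate either one, but together the two can kill anything from a third to most of the culture, depending on the NAC dose, with the radiation source switched off. You would see exactly the deaths you predicted, whether or not your idea was right. The mechanism is unsettled, but scavenging does not seem responsible, because ascorbate removes ROS without this effect.

So choose ascorbate, and always judge safety from the combination. You need eight groups: vehicle, agonist, scavenger and both, each irradiated and unirradiated. Seed at 4 × 10⁵ cells per milliliter and allow an hour in 100 micromolar ascorbate. Add the agonist at 100 micromolar, wait 45 minutes, and irradiate. For REH cells, 10 gray kills about a third.

Two hours on, measure ROS with CellROX Green. Your positive control is 30 minutes of 25 to 50 micromolar hydrogen peroxide, with and without ascorbate. Make sure that the ROS from your actual treatment fall too, since success against peroxide does not establish that.

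At 24 hours, stain with propidium iodide. Which tube do you examine first? You examine the one with both compounds and no radiation. If it holds clearly more dead cells than either single treatment, stop and find another scavenger. You cannot subtract your way out.

If it is healthy, divide each irradiated viability by its unirradiated counterpart and take the answer from one. That is radiation-specific killing, and the amount by which the agonist reduces it is protection. When protection falls along with ROS, your idea gains support, which you confirm using another compatible scavenger. When protection outlasts the ROS, the evidence is against you. When death exceeds that from radiation alone, suspect a toxic interaction. And whenever you change agonist or cell type, test the combination afresh.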